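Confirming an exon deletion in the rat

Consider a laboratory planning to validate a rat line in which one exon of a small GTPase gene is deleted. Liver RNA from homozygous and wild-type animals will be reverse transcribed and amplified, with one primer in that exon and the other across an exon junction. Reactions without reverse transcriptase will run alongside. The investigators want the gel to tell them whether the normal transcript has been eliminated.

Declaring failure at the sight of a band could cost the laboratory a sound line. In mouse Rap1a, true knockouts yield a product because two retrocopies, spliced messages reinserted into the genome, are transcribed and retain the primer sites. Junction primers and clean no-RT reactions do not exclude such RNA. How often other genes behave this way is unknown, but a search costs little and belongs in the design of this rat assay.

Search the available rat assemblies with the spliced mRNA for matches lacking the gene's introns. Note the distinguishing positions and place the primers around several of them. A transcribed copy can be absent from the reference assembly or expression databases, so a knockout band needs identifying even after an empty search.

Sequence any such band together with the wild-type product, cloning first if peaks overlap. Parental sequence calls for checking contamination, genotypes and the extent of the deletion. If the reads carry only variants matching an intron-lacking locus, attribute the band to that retrocopy and retain the rats.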